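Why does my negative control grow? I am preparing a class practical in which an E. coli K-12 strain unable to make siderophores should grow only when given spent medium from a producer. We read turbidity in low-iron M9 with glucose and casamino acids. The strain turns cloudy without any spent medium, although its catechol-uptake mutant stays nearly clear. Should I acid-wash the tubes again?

Try leaving out the casamino acids first. They can contain catechol-like molecules that ferry iron through catechol transporters, so your negative control may include a siderophore substitute that only the parent can use. Cleaner glass would not remove it.

This is supported in staphylococci and only a possibility in E. coli. Test washed cells of both strains in M9 with and without the supplement, each with and without 20 µM FeCl₃. If supplementation favors the parent and iron abolishes the difference, confirm by complementation. Supply any required amino acids in purified form, then retest.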